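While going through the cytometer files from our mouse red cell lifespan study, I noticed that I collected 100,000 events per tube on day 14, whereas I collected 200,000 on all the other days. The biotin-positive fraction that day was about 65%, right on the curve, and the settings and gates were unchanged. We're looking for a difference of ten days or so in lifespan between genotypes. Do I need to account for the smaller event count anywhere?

No, you can use the day 14 point as it is, with no correction or special weighting. Collecting fewer events doesn't bias the biotin-positive fraction, and it barely changes the precision here. At 65% positive, the counting standard error is about 0.15 percentage points with 100,000 events, compared with 0.11 with 200,000.

For scale, labelled mouse red cells normally disappear at roughly 2 to 2.5 percentage points a day, so that error corresponds to less than two hours of clearance. You're looking for about ten days, and variation between mice will dominate your uncertainty.

Fit the curves as planned, estimating lifespan for each mouse and comparing those values between genotypes. In the methods, just write that at least 100,000 events were acquired per sample.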